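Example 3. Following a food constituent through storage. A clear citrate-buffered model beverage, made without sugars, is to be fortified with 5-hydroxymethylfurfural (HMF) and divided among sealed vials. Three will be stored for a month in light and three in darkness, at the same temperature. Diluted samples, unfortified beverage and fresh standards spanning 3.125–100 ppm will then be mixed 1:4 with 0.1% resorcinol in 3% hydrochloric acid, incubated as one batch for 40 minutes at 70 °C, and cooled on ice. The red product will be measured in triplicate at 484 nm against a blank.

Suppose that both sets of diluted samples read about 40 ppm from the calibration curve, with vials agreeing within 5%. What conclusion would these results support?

The reading depends on HMF forming colour equally well in samples and standards. In relatively weak acid, some may remain unreacted after 40 minutes, but complete conversion is unnecessary. Resorcinol is in large excess, so the reacting fraction should be similar across concentrations, and standards heated in the same batch capture both that fraction and any modest curvature. The 40 ppm readings are well within their range. Diluted citrate is far too weak to neutralise much of the hydrochloric acid, and there is no sugar to generate extra HMF.

Degradation products could conceivably also give colour. To conceal a substantial loss in light, however, they would have to replace the missing signal almost exactly at 484 nm, which is unlikely and is not suggested by anything here.

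Provided the unfortified beverage reads near the blank, the results support similar HMF concentrations after both treatments, about 40 ppm multiplied by the dilution factor. Light therefore had no detectable effect relative to darkness over this month, although a difference of a few percent could be missed. Whether HMF was lost equally from both sets is a separate question that requires comparison with the starting concentration.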